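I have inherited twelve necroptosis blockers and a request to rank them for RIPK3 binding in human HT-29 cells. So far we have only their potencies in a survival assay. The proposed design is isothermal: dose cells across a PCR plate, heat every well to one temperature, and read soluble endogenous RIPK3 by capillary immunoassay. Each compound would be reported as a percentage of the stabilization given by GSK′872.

My denominator worries me. An isothermal signal is just the gap between treated and vehicle melting curves at one temperature, and GSK′872 opens no detectable gap for cellular RIPK3, despite binding the isolated kinase. I would be dividing by noise and might discard real binders. That expectation rests on limited western blot evidence, so I can spare a few wells to check it on our instrument, but I won't build the project on it.

I'll get recombinant human RIPK3 kinase domain instead. Each compound gets a threefold series from 30 µM in a SYPRO Orange melt, with vehicle and 30 µM GSK′872 on every plate. After trimming traces beyond their peaks, I'll extract Boltzmann midpoints, subtract vehicle, and fit ΔTm = ΔTmax × C/(K + C) against concentration C.

Since K is only an apparent affinity, I'll check the ranking by ADP detection, using 10 nM enzyme and 10 µM ATP for four hours. Wells with 1 µM GSK′872 will set complete inhibition. I'll label something a probable nonbinder only when both assays show nothing and both controls work.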